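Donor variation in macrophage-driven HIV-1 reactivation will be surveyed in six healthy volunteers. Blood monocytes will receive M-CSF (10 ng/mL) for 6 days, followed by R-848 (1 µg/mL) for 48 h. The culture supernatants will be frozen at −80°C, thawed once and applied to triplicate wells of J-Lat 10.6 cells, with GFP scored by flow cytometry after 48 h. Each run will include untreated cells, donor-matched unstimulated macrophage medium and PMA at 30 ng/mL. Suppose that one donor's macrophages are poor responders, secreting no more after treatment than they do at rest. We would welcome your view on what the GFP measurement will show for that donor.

The treated supernatant will still contain R-848, at up to roughly 3 µM, which the unstimulated medium lacks. Could the drug itself switch on GFP and disguise a poor responder? That would require functional TLR7 or TLR8 signalling in the reporter. J-Lat 10.6 cells derive from Jurkat T cells, which are essentially unresponsive to these agonists, so carryover should contribute little. Reactivation instead depends on macrophage products, chiefly TNF, activating NF-κB, and this donor supplies no more of those after treatment.

The donor's treated supernatant should therefore give about the same GFP-positive percentage as the matched unstimulated medium, at or slightly above untreated cells, while PMA gives strong induction.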